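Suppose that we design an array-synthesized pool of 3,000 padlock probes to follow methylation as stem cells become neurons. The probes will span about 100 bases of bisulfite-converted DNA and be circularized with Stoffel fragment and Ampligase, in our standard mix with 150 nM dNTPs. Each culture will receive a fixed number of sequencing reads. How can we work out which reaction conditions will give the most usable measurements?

Circles with and without inserts both amplify. If a fraction f of N reads contains inserts, at most Nf are informative, whatever the library concentration. A target receiving share p of those gets Nfp reads. With N fixed, we must therefore judge both f and coverage across targets.

Now f can be smaller at 500 nM dNTPs than at 5–50 nM, though not every lab finds this, so we measure it. Starting from 50 nM and a 16-hour fill at 50 °C, sequence duplicates at 5, 50, 150 and 500 nM. Equalize N, and select the level with the best insert fraction and coverage.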